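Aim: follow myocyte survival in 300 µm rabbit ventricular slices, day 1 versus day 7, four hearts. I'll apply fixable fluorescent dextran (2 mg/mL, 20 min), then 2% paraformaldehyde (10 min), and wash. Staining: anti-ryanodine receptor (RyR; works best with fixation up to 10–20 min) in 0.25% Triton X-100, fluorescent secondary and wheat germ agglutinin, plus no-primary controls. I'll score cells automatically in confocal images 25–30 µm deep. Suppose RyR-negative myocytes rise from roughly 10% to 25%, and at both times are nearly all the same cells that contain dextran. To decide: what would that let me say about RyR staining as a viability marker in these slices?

This would support loss of RyR staining as a good marker of non-viable myocytes in these slices, at the depth imaged and on both days. Estimated viability among the scored myocytes would fall from roughly 90% to 75%.

Dextran is applied before fixation and permeabilization, so its presence inside a cell reports a membrane that was already leaky. RyR loss is a separate readout, consistent with calcium overload and proteolysis in dying cells. Their agreement cell by cell is much stronger evidence than two similar overall percentages.

The main technical question is whether brief fixation or limited antibody penetration could leave healthy cells unstained. Ten minutes is short for a whole 300 µm slice, but formaldehyde reaches the outer 30 µm quickly, and the time suits this antibody. Moreover, staining failure would produce RyR-negative cells without dextran, often in patches or towards greater depth. The near-complete overlap shows that such cells are rare. Wheat germ agglutinin outlines the cells independently, so unstained myocytes are still counted.

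I will report sensitivity and specificity against dextran for each day, treating the four hearts as the replicates. With that level of agreement, RyR staining can serve as the viability readout for this preparation, with viability defined as membrane integrity.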